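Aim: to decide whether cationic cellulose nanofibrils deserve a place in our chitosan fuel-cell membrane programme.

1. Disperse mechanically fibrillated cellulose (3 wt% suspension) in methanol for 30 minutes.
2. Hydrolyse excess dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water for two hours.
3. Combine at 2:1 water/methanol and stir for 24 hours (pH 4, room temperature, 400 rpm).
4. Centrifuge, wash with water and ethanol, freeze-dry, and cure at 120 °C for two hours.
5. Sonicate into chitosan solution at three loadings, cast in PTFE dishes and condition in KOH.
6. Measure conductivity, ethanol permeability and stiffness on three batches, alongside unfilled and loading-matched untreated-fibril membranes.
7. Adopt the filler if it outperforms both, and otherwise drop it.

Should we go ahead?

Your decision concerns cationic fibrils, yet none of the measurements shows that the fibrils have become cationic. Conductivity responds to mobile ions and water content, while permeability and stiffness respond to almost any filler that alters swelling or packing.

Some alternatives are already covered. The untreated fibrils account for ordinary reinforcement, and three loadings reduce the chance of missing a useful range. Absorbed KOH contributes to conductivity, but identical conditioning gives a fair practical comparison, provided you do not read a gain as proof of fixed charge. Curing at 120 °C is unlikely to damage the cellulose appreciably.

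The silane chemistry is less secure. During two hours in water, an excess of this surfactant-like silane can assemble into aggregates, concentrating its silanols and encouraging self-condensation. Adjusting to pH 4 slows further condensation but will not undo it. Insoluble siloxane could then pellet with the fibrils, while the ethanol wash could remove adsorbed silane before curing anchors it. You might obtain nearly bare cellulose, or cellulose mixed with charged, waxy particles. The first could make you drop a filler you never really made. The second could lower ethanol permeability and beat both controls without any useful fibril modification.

Which outcome do your conditions favour? That depends on what holds the silane in place when washing begins. A day at pH 4 and room temperature tends to preserve silanols, and lasting bonds to cellulose form poorly in so much water. Anchoring is left to the oven, yet both washes come before it. Nearly bare cellulose is therefore the larger risk, and extra reagent would mostly leave in the supernatant. Testing the product would expose that failure but still give you no filler to judge.

The silane needs to condense before it is washed, and mild alkali speeds that reaction. I would run steps 2 and 3 near pH 8, keeping the two-hour and 24-hour times. Because this can also produce siloxane particles, examine the ethanol-washed product before casting, confirming a positive zeta potential against untreated fibrils and noting any lumps by electron microscopy. Apply your adoption rule only to material that has kept its charge.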